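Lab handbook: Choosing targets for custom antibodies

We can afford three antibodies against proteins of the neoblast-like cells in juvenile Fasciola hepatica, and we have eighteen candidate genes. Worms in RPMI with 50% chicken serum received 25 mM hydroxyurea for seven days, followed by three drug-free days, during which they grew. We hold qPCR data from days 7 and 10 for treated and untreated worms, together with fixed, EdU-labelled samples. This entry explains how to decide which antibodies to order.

1. Count EdU-positive nuclei before ranking anything. After this regimen, worms can resume growing while labelled nuclei remain at roughly a seventh of untreated numbers. Their size therefore cannot show that neoblasts have recovered.
2. Measure nanos and argonaute in the same cDNA, and divide every readout by its age-matched untreated value. These markers set the expected decrease, because mRNA need not track cell counts proportionally.
3. If EdU and the markers remain low on day 10, shortlist genes that fell with them and stayed down. Demanding a rebound would discard the very targets we want.
4. Demote genes that rebound alone. They more likely reflect growth or relief from drug stress, and would waste an antibody.
5. Require a rebound only where labelling demonstrably returns. Evidence for failed recovery is limited to this regimen, and the transcript response is inferred, so our own counts decide.
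6. Confirm the finalists by in situ co-localisation with neoblast markers before ordering, since a matching expression pattern does not establish which cells make the transcript.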